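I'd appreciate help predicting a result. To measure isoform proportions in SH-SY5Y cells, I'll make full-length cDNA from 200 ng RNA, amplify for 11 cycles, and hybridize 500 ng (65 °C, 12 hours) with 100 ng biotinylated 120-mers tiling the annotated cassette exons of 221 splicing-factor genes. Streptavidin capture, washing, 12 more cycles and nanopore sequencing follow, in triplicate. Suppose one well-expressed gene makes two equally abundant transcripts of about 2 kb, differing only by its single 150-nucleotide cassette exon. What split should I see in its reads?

The obvious expectation is 50:50. The transcripts are equally abundant, and a 150-nucleotide difference in about 2 kb should cause only modest bias during PCR and nanopore sequencing.

That expectation requires both to be captured equally, however, and your probes tile only the cassette exons. The inclusion transcript carries the target and will be pulled down. The skipping transcript lacks this gene's only targeted sequence, so it will mostly be washed away. A little may survive through nonspecific carryover or by annealing to a captured inclusion strand through their shared exons, but that will not restore the original ratio.

You should therefore see overwhelmingly inclusion reads, plausibly above 90% as a rough estimate, and the triplicates will reproduce that bias. To measure the true proportions, place the probes on constitutive exons shared by both isoforms, or check this gene in uncaptured cDNA by PCR with primers flanking the cassette. With the present panel, the even split will be lost and the exon will look almost constitutively included.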